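Recognising one form of a molecule is no guarantee of recognising the next. SiR-actin lights up the skeleton of our own cells, but scarcely stains the archaeon Lokiarchaeum, probably because it binds the divergent actin weakly. Another probe, FastAct, shows that the actin is there.

Or take pooled antibodies against one HIV envelope subunit. They reveal the separated subunit on a blot, yet can leave its probable precursor blank, so that band gets the wrong name. The reason is unknown, but both errors come from equating no signal with no target.

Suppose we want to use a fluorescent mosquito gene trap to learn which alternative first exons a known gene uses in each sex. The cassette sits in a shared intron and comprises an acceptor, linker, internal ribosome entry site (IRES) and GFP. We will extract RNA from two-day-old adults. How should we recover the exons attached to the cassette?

We need one handle for several processed forms, and any form without that handle will vanish from our list. A linker primer could be our unsuitable stain or antibody: an exon whose messages lose the linker would be declared unused.

Such loss is known in one mosquito construct, which glows although splicing passes the designed acceptor and lands just before the reporter, removing linker and IRES. So anchor 5' RACE in GFP's coding sequence, reverse-transcribing from around position 250 and nesting near 150 and 75. Sequence short and long products alike, establish each actual junction, and trim the cassette bases before assigning exons.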